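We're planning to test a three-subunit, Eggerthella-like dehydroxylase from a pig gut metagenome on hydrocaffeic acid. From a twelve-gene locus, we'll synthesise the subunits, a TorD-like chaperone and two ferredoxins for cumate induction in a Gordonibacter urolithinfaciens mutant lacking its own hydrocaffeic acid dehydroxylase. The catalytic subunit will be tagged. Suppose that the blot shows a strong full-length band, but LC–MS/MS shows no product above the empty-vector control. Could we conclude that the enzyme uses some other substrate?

With metagenomic genes people usually suspect poor translation, which your strong band would rule out for the catalytic subunit.

What the band cannot tell you is whether you have transplanted a complete system. Your selection contains only the parts whose purpose can be guessed from sequence. Such a filter discards any essential partner of an unfamiliar kind, and the cell may then make an enzyme that does nothing, probably because it is unfinished or receives no electrons.

Any of your six omitted genes could be such a partner, so you might reject the correct substrate. Nobody knows that for your locus, but its relative, Eggerthella dopamine dehydroxylase, gives good grounds for caution. Recognisable maturation genes are insufficient for that enzyme in Gordonibacter. It needs five accessory genes, among them a helicase-domain gene and a hypothetical gene, and losing the hypothetical one gives exactly your imagined result of protein without activity.

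The insert should span the co-induced cluster. As you have no donor culture to induce, synthesise all twelve genes, checking the ends against related loci. Don't economise by borrowing another cluster's accessories, which may not substitute. Build a natively regulated version as a benchmark, and confirm that the accessory genes are still transcribed in the cumate version. Then repeat the LC–MS/MS assay. Product from either would show that the short construct had misled you, while two blanks would make another substrate more plausible without proving it.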